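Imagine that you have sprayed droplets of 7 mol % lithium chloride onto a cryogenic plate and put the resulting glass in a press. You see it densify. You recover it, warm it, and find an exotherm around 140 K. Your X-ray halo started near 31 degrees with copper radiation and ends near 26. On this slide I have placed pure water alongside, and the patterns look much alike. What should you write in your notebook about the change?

For now, write down the shift. Calling it polyamorphism would be premature, because a salty glass that merely softens and springs back does all of this too. For hyperquenched material this concentrated, relaxation is actually the likelier explanation.

How do you find out? You count glass transitions. Anneal the dense glass under pressure so that its transition shows. Heat at 30 kelvin per minute just through the exotherm, without crystallizing it. Give it half an hour near 128 K, cool it, and run it again. Treat water and a concentrated solution likewise.

Now zoom in on the first run. Is there a separate step near 120 K? That points to two distinct glasses. Or do both runs share one big step near 140 K, like the concentrated solution? That points to one glass relaxing. The second run alone cannot tell you, since either process can leave a big step there.

Then take diffraction patterns every two kelvin and see whether they agree, with coexisting halos for a transition or drift for relaxation. Different labs get mixed results here, so test this on your own concentration series.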